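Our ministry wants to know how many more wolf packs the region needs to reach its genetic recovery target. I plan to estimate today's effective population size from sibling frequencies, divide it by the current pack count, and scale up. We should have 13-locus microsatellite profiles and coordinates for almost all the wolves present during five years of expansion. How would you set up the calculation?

Analysts usually discard nearby relatives at whatever distance seems cautious, but that distance changes the answer. In densely sampled wolves, using 25 km instead of 10 km lowers sibship-based effective size by roughly 40%. Your scaling would then inflate the total packs required by about two thirds.

Confine removal to about one home range, initially 10 to 15 km. Identify first-degree pairs using a simulation-based relatedness cutoff, starting at 0.45. Drop one member of each pair within 10 km, run COLONY with full likelihood and monogamy, and scale up from that estimate.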